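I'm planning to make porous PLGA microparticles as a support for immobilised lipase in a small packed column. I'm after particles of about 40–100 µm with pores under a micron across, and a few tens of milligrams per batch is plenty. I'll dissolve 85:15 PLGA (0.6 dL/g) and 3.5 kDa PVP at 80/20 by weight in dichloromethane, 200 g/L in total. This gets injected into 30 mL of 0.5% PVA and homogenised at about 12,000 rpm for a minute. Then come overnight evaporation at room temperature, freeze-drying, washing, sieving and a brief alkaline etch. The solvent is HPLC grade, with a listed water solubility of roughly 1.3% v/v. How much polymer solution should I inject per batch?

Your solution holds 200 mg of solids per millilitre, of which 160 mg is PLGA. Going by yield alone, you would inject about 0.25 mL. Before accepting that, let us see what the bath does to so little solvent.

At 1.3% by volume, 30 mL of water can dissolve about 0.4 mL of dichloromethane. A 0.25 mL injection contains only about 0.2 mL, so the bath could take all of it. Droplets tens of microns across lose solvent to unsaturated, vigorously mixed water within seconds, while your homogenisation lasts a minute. The droplets should therefore begin to firm up during mixing. Is that bad for what you want? The homogeniser disperses the liquid almost immediately, and it is the resulting droplets that lose solvent quickly. Pores should form where PVP and water separate from PLGA, and early hardening would tend to fix those regions while they are small. That suits a submicron target.

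Going well past saturation would keep the droplets liquid until evaporation caught up. The domains could then merge, or the PVP could escape while the PLGA was still soft enough to close behind it. I cannot calculate which would dominate, but neither would help you.

That leaves yield. A 0.3 mL injection carries 48 mg of PLGA and still fits within the bath's solvent capacity, leaving some allowance for sieving losses. Your etch should help open any thin surface skin.

I would inject 0.3 mL per 30 mL bath, which is 1% by volume, and keep the rest of your procedure. I am fairly confident that this favours fine pores, though their exact size and the sieved yield need measuring. Examine the first etched batch by electron microscopy before loading lipase.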